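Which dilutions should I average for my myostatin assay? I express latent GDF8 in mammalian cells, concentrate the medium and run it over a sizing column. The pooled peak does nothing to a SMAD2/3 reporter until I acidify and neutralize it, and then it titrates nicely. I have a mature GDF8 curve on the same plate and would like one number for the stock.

Your only purification is a sizing column, which leaves host proteins in the pool. A latent contaminant would also wake up in acid and titrate nicely, and your curve would count it as myostatin.

Before averaging, repeat the non-saturating dilutions with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist, confirming that it silences comparable mature standard. Convert both readings to concentrations, subtract blocked from unblocked, and multiply by the dilution factor. The resistant signal should resemble identically purified, acidified empty-vector medium. Finally, confirm activation without acid on reporter cells expressing the protease TLL2.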